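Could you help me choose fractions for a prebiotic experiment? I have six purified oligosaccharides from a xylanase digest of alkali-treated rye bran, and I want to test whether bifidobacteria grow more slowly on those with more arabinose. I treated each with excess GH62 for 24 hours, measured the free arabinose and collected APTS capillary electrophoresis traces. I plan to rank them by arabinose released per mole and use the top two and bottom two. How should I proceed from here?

Check the ranking before you grow anything, because your bottom two could include a heavily substituted fraction. Your assay measures the arabinose that GH62 can reach. An arabinose may resist it when the adjoining xylose holds another arabinose or a glucuronic acid, and 24 hours with excess enzyme need not overcome that. A fragment with two consecutive arabinoses could therefore rank below one with a lone arabinose, reversing your comparison.

Here is the order I would work in.

1. List plausible structures for each fraction, marking linkages, caps and occupied neighbouring xyloses. Count on GH62 only where arabinose is uncapped and has no decorated neighbour.
2. Set up fresh aliquots with GH62, with GH51 and without enzyme. GH51 is the essential addition, as it can release crowded arabinose. Check both enzymes on a substrate with isolated arabinose.
3. Measure free arabinose and compare each trace with its enzyme-free partner. Do not infer sugar counts from the migration of branched peaks.
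4. Treat matching cleavage by both enzymes as a sign of isolated arabinose, and cleavage by GH51 alone as a sign of clustering. Where neither acts, arabinose could be missing or capped. Use a GH3 xylosidase with known activity on xylose caps, though crowding could defeat that too.
5. Confirm that fully stripped products comigrate with the expected linear standards. Get tandem mass spectra or NMR for your four finalists, particularly as rye also has doubly substituted xyloses, which these rules do not cover.
6. Rank by confirmed arabinose content, and record spacing as a separate variable in the growth analysis.

This behaviour is documented for very few enzymes, and other groups' findings are mixed. Include known isolated and adjacent substitutions in step 2 to see whether your pair distinguishes them.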